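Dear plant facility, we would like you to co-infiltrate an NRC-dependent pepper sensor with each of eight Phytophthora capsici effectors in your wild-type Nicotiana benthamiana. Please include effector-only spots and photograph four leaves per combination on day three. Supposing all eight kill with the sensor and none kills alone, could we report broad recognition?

Your assay asks a detector from one organism to report through a relay from another. A mismatched relay can be tripped by the detector's mere presence, so that anything added alongside looks like a stimulus.

The relay here is our plants' set of NRC helpers. Certain Solanum americanum sensors activate them without an effector, even under a moderate promoter. For pepper this is only a suspicion, but it would produce exactly your pattern with no recognition at all.

We suggest adding sensor-only spots in both wild-type and nrc2/3/4 plants. If these stay green, your interpretation is reasonable. If only wild type dies, please send pepper NRC clones so that we can replace the helpers. We would look for one that is silent with your sensor in the knockout yet supports a known compatible pair. We would then co-deliver it with sensor and effector in that background, counting only death that requires the effector.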